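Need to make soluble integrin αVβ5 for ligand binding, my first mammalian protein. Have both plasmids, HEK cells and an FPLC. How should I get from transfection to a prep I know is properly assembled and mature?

I'd cotransfect both ectodomains, purify through a tag on one subunit, and finish with size exclusion. First check that both constructs have signal peptides and lack the transmembrane segments. Cleavable C-terminal acid/base coiled coils help pairing.

- Pilot 30 mL, then scale to 0.5 to 1 L. For suspension 293F, transfect at 1 million cells/mL with 1 µg total DNA and 3 µg PEI per mL, using equal amounts of each plasmid. Harvest after five or six days, expecting up to a few mg per litre.
- Clarify, filter and exchange into 20 mM Tris pH 7.5, 150 mM NaCl, 1 mM MgCl2 and 1 mM CaCl2. Avoid EDTA and acid elution, which can destabilise the heterodimer.
- For a His tag, wash the nickel column with 20 mM imidazole and elute with 250 mM. If free subunit persists, add a purification step using a tag on the other chain.
- Run Superdex 200 in the same buffer and pool the main peak containing both chains. SEC-MALS or mass photometry should give roughly 230 to 270 kDa.

Check maturity on gels with and without DTT. Unreduced, expect αV near 150 kDa and β5 around 90 to 100. Furin cuts αV into disulfide-linked chains, so reduction gives a heavy chain near 125 and a light chain around 20 to 25, depending on tags. Keep the dye front on the gel or you may lose the small one. A downward shift alone doesn't prove cleavage, since reduction also changes how intact chains migrate. If the light chain is unclear, blot for it or for a C-terminal αV tag: signal remaining in the large reduced band marks uncleaved protein. β5 runs slower after reduction, which is normal. If much αV stays uncleaved, cotransfect furin at about 10% of the DNA, though uncleaved material generally still binds ligand.

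Finally, titrate the integrin over wells coated with 2 to 5 µg/mL vitronectin in Tris buffered saline with 1 mM MnCl2. Binding should disappear with EDTA or cilengitide. If it's weak, lower the calcium and cleave off any clasp. Keep the prep at 4 °C for a week or two, and test freezing on one aliquot first.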